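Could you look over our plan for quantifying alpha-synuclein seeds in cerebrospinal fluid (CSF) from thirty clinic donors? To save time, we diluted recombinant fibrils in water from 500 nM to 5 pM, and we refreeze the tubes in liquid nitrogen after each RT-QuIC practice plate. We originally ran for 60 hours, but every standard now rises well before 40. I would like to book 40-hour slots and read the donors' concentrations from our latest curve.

Keep the longer booking and replace those standards. Fibrils frozen and thawed in water can seed markedly faster after one cycle and faster still after five, especially when dilute. Fibrils in CSF show no obvious change. Your curve could therefore underestimate the donors' seeds, and shorter runs could miss late wells.

1. Store concentrated stock in single-use aliquots and dilute it fresh. Record freezing before and after dilution separately. Do not judge potency by the seeds' own thioflavin T signal, which can fall while activity rises.
2. Make your calibration series in seed-negative CSF.
3. Spike an identical dose into several donors' seed-negative CSF, alongside water or buffer. CSF speeds seeding in some hands and inhibits it in others, and donors can differ by hours, possibly through their lipoproteins. Extend the run if needed, and report quantities across donors as approximate.
4. Put whole series in water and CSF through zero, one and five cycles. Run them together in replicate wells in three independent experiments, with unseeded controls that must stay flat.
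5. Score lags blind, taking the last reading before fluorescence leaves baseline. Fit lag = a − b × log10(concentration) where the plot is roughly straight.
6. Calculate apparent/true concentration = 10^(−Δt/b), where Δt is sample lag minus standard lag at equal concentration. Standards running b hours early make a sample read tenfold low. Compare slopes too, since one offset cannot repair a shift concentrated at the weak end.
7. Record red cell counts. Even invisible blood can add hours, so allow extra time and expect contaminated samples to read low.

The freezing and blood evidence comes from one laboratory using recombinant seeds. Step 4 will show the size of your own freezing effect, which you should not assume applies to patient-derived seeds, other fibril preparations, slow freezing or long storage.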